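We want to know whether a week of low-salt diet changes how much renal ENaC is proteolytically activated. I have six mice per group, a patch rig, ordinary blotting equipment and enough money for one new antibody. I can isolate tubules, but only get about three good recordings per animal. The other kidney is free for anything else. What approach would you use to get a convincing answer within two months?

I would make γENaC cleavage on blots the main endpoint, supported by trypsin responses.

- Buy a C-terminal γENaC antibody validated in mouse kidney. Snap-freeze cortex from the spare kidney and prepare membranes with protease inhibitors.
- Deglycosylate with PNGase F to help separate furin-cleaved from fully cleaved γENaC. Report each against total protein and as a fraction of total γENaC.
- Cycling amiloride throughout, measure amiloride-sensitive current one minute before and three minutes into trypsin at 20 µg/ml, since the response peaks early and then declines. Confirm the timing in pilots. Currents can also rise spontaneously, so subtract the mean after/before ratio of mock-treated cells matched for time, segment and diet. A smaller corrected increase suggests greater prior activation. Dissect without enzymes to avoid artificial cleavage.

Stagger the diets, alternate groups and average cells within each mouse, so n is six. Allow two weeks for piloting, four for experiments and two for analysis. If recordings prove noisy, blots can still establish cleavage, though not activity.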